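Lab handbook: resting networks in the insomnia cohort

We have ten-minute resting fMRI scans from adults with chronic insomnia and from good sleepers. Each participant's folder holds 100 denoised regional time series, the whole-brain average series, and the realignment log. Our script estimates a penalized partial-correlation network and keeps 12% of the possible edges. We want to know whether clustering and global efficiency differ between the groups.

1. Fit x = a + b·g + e to each region, where g is the whole-brain average, and give graphical lasso the residuals e. This reduces head-motion effects, which are prominent at roughly 5–25% density and fade only in denser graphs.

2. Never substitute adding g as node 101, because that leaves motion dependence essentially unchanged.

3. Keep unregressed networks too, since regression can distort group differences.

4. Correlate both versions' metrics with mean framewise displacement at matched density. Evidence for this advice is limited, so confirm the reduction here.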